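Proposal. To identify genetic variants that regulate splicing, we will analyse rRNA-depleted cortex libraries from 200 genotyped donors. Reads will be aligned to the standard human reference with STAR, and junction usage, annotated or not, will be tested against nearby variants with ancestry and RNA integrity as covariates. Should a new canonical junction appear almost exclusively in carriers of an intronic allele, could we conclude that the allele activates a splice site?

Review. The variable being tested also changes how well the data match the reference. Where a sequence has a close relative nearby, a small difference can make a patchwork of the two score above the correct, continuous match. The error then follows whatever introduced the difference.

Here that is the allele. If it lies in a transcribed intronic repeat, carriers' unspliced reads may be split across two copies while noncarriers' reads align normally. You could obtain a strong association that grows with allele dosage, and replicates in another cohort, without any change in splicing.

The conclusion would therefore be premature. STAR fabricates introns between similar neighbouring repeats, especially in depleted brain libraries, and canonical motifs, ample overhangs and recurrence do not establish that a junction is real.

Please add EASTR between alignment and junction counting for every donor. It identifies junctions whose flanking sequences align to one another, and uses genomic copy number to decide which to flag. Apply it to the annotation also, since catalogued introns can have the same origin. Delete the supporting alignments and recalculate usage before association testing. Treat flagged hits as probable artifacts, and confirm important survivors experimentally before claiming a new splice site.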